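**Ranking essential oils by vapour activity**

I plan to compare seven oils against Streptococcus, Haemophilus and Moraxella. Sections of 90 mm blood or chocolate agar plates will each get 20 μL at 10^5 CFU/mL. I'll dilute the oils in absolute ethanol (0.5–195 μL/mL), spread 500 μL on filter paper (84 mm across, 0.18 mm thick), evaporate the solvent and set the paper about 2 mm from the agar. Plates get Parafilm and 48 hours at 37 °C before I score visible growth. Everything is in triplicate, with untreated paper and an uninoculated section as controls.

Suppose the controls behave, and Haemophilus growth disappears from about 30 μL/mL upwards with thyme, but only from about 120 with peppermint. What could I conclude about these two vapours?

Thyme vapour inhibits this Haemophilus strain more potently than peppermint, by roughly fourfold per volume of oil applied: about 15 versus 60 μL per paper. The precision of that ratio depends on your dilution steps.

Leftover ethanol could inhibit growth in a sealed dish, but it evaporates readily from such thin paper, and both oils get the same drying. Your most dilute papers also start with the most ethanol and still allow growth, so solvent doesn't explain the difference.

Report 30 and 120 μL/mL as the minimum inhibitory loading concentrations in this setup. They reflect both volatility and antibacterial activity, and describe growth inhibition over 48 hours rather than killing.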